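Does the colony with the widest halo have the most active surfactant? On oil-misted agar, halo width also reflects how far the molecules travel. A staphylococcal strain can have a smaller halo yet the most active extract, probably because its poorly soluble peptides stay close to home. The measurement rewards something we never meant to measure.

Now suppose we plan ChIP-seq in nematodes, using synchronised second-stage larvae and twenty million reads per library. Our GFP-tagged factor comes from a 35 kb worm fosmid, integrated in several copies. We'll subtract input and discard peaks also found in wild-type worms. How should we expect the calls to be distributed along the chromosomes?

Notice that one stretch of genome is overrepresented from the start, and multiplying two signals multiplies the gap between them. Copy number could do for a peak what mobility does for a halo. The fosmid's reads all land on its native locus, so I'd suspect a pile-up there, making nearby genes look bound.

With fly BACs, suspect peaks can cover the source interval despite input and untagged controls, probably through dosage. For worms we need to check. Multiply your total peak count by the fosmid's share of the mappable genome, and compare that with the number inside it and in equal windows on either side. Your default is to exclude all 35 kb. Find the motif using the peaks elsewhere, and let a call back in only on independent evidence, such as a strong match at a distinct summit.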